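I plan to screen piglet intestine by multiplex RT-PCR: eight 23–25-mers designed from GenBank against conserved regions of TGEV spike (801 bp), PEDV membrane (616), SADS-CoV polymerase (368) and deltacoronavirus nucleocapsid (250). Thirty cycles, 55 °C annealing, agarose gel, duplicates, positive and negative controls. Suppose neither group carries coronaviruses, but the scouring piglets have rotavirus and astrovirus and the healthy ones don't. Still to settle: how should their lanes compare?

Let's start with what differs between the tubes. Both contain pig and gut bacterial nucleic acid, while the scouring samples also contain rotavirus and astrovirus RNA, perhaps in large amounts. Could our eight pooled primers make a band from that? We would need two primers to match well at their 3′ ends, face each other and sit a suitable distance apart. These viruses offer only about 18,500 and 7,000 bases, with no close counterparts to our coronavirus targets. A given twelve-base match occurs by chance roughly once in 17 million positions, so even one such site among all eight primers is improbable. A pair giving a product near 801, 616, 368 or 250 bp is far less likely, and high viral load does not create the missing sites.

Next we follow the handling. Extraction brings along host DNA, and reverse transcription at low temperature primes loosely, so we will have plenty of irrelevant template. It still has to amplify at 55 °C within thirty cycles, and any faint host background should appear in both groups. Taq can extend primers on one another, but those dimers usually run below 100 bp. The gel stain also binds rotavirus double-stranded RNA, but after a small aliquot of extract has been diluted through reverse transcription and PCR, visible segments are unlikely. The tubes, buffers and loading dye give us no reason for a group difference.

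Finally, bile salts, haem or leftover extraction ethanol could inhibit the reactions unevenly. That would hide a true target, but here we have none to hide.

So we expect the scouring and healthy lanes to look alike, with no bands at any of the four diagnostic sizes and perhaps a faint primer haze at the bottom. The positive controls should show their expected bands and the negative controls none. Both groups will score negative, and detecting the rotavirus and astrovirus will need their own assays.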